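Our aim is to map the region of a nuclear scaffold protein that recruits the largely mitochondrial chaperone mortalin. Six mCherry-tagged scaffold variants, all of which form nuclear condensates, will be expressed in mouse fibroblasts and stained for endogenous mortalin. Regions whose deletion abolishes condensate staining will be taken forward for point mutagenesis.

Before scoring any variant as non-recruiting, we will coexpress it with GFP-mortalin lacking the mitochondrial presequence but retaining the epitopes, then apply the same anti-mortalin protocol in far-red. Antibodies that work elsewhere can miss protein inside condensates, and anti-mCherry staining cannot exclude masked mortalin epitopes. We will compare background-subtracted condensate-to-nucleoplasm ratios for GFP and antibody. A negative will enter the map only where the antibody reproduces GFP enrichment. If it fails to, or the fusion stays outside, that variant will be marked undetermined and will not guide mutagenesis.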